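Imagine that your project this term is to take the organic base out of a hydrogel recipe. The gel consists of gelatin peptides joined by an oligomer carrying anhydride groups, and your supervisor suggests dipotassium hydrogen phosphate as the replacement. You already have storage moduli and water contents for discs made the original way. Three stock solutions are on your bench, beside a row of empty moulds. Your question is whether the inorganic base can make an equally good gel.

Nearly everyone begins by putting all three liquids in a tube and vortexing briefly. The gel comes out soft and uneven, and phosphate gets rejected. What has happened is that the concentrated salt produced a precipitate, probably by salting out the peptide locally, and the network began forming before it could redissolve.

Could you use less base? You need it to keep the amines unprotonated. Could you add it at the end? Then the solid appears while the reaction is already running.

So let the precipitate come and go while nothing can cross-link. Take 320 microlitres of 37.5% peptide and add 80 microlitres of 0.87 molar phosphate. Mix hard for at least thirty seconds, and do not move on until the liquid is perfectly clear. Only now add 400 microlitres of 7% oligomer in DMF, vortex for five seconds and pour immediately. Expect setting to take about three times as long as before.

This advice has a narrow experimental basis, so measure your discs beside the originals. They should be broadly alike.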